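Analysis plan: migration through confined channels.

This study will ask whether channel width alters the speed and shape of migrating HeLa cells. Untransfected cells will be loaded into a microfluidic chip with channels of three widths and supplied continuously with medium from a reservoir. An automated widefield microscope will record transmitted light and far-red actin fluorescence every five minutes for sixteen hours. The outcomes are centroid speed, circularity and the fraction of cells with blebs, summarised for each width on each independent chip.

Choice of label. All outcomes will be measured in cells stained with SiR-XActin, without verapamil. Confinement can itself induce blebs, so any caused by the label could be mistaken for a response to the channels. The conventional probe, SiR-actin, is unsuitable because its tight binding stabilises filaments. In HeLa cells it can generate blebs and aggregates within six hours even at 100 nM, and the addition of verapamil can produce blebs within one hour. SiR-XActin is a distinct molecule with roughly 100-fold lower affinity, and it stains evenly while perturbing actin less.

Staining. The probe will be added to the culture medium at 0.5–1 µM for about two hours at 37°C before acquisition. There will be no wash. The reservoir and all replacement medium will contain the same concentration, because perfusion with plain medium would soon remove the signal. Under continuous exposure, staining is expected to last the whole recording.

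Validation. The case for this label rests on its developers' mainly qualitative observations and may not carry over to confined cells. An eighteen-hour pilot will therefore include chips given 1 µM probe, 0.5 µM probe or solvent alone. We will adopt the lowest concentration that outlines most cells visible in transmitted light. At each width, circularity, blebbing and speed will be compared with the solvent control using transmitted-light images. Fluorescence images will be examined for aggregates and thickened fibres.

Acceptance. Excess interphase blebbing, or blebbing throughout mitotic rounding, will prompt revision of the staining before the main experiment. Transient polar blebs during anaphase will count as normal. Unchanged division timing will not be sufficient for acceptance.

Measurement. Circularity will be calculated from each outline as 4π × area / perimeter², and speed as centroid displacement divided by the frame interval. Widths will be compared with the chip as the unit of replication.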